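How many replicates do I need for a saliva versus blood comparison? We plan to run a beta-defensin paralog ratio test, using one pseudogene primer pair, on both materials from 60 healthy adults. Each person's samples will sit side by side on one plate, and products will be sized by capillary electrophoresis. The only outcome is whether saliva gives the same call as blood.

Best answer: Drift between plates needn't concern you, since each pair shares a plate.

What caught my eye was counting through one primer pair, because targets that a method fails to recognise go missing on every repeat. Here an inherited primer-site variant can hide a whole copy, so that someone with four reliably reads three. That may well happen in your volunteers.

To spoil your comparison, though, it would have to affect the two materials differently. A person's saliva and blood carry the same inherited variants, so both would read three, and you would correctly score agreement.

Go ahead with ordinary triplicates and your usual calibrators. Report the proportion of matching calls with its confidence interval, and plot the paired differences in unrounded ratios.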